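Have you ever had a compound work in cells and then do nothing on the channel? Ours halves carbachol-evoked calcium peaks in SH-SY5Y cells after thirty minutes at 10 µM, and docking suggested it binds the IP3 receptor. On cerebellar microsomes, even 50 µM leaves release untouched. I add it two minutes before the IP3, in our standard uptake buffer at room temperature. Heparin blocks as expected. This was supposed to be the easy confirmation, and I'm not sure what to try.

My best bet is that the compound acts elsewhere in the pathway. A smaller carbachol peak could reflect muscarinic antagonism, PLC inhibition or partly emptied stores, and docking is weak evidence against any of these.

Repeat the thirty-minute treatment, then switch to calcium-free medium and challenge separate wells with carbachol, bradykinin (if your cells respond) or 1 to 2 µM ionomycin. A smaller ionomycin response suggests depleted stores. Losing only the carbachol response points to the muscarinic receptor, while inhibition that disappears without external calcium points to entry. Include matched DMSO, and check viability and compound fluorescence.

The microsome assay could also be missing real inhibition. Saturating IP3 can hide a competitive blocker, and two minutes may be too short. Preincubate for thirty minutes, ideally at 30 to 37 °C with a time-matched vehicle, then use IP3 near its EC30. Keep membrane protein low, since microsomes soak up lipophilic compounds, and watch the uptake trace for SERCA inhibition or leak.

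If that leaves it unresolved, uncage IP3 in treated cells. Unchanged submaximal release puts the target outside the IP3 receptor. Reduced release from normally filled stores would keep your idea alive, perhaps through a metabolite or a cytosolic partner lost from the microsomes.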